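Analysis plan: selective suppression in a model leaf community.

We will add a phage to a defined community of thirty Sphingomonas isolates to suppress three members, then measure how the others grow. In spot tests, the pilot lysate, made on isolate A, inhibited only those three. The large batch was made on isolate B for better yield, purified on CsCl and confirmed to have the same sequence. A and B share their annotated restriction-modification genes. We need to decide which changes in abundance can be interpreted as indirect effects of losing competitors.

A spot-test profile belongs jointly to the phage and the strain that last produced it. The large batch could inhibit three members or as many as twenty, despite its purity, unchanged sequence and matching host annotations. Relying on the pilot could therefore make direct inhibition look like an ecological interaction.

Before classifying any response, we will spot both batches on all thirty isolates at equal titre in triplicate, recording clear, turbid and absent zones. Agreement will be reported as Dice similarity, twice the number of shared positives divided by the sum of each batch's positives. Evidence on the size of such shifts is limited, so no correction factor will be used.

Because clearing can occur without replication, positives will be titrated, and each titre divided by that on A. Phage released within the community will have new producers, so we will also test lysates from each productive host.

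Only isolates unaffected by all these stocks will enter the analysis of indirect effects. Until then, we will not assume that 27 qualify.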